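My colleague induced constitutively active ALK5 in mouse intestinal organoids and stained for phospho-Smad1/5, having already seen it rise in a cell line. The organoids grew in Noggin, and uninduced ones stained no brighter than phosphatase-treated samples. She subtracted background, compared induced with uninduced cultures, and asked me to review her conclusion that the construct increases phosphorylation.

Her comparison is sound. An overexpressed receptor can lower a phospho-signal when a parallel pathway is already generating it, probably by taking away a partner that both need. That would call for separating gain from loss and supplying extra partner. Here, however, Noggin blocks BMP ligands and the controls sit at background, so there is no measurable endogenous signal to suppress.

She should average nuclear intensity within each independent culture and report the difference between conditions with its confidence interval. Her conclusion needs no type II receptor co-expression experiment.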